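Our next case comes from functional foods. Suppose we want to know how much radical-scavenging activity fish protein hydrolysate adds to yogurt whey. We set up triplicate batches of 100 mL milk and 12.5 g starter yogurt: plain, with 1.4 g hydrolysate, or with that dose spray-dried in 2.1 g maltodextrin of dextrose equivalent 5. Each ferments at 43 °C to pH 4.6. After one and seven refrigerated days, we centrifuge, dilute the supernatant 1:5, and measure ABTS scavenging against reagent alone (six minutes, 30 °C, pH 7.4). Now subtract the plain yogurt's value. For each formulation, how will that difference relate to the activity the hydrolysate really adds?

Let's follow a peptide into the milk. It dissolves, spends several hours at 43 °C among bacteria as the pH falls, and then waits in the cold. If it arrives in maltodextrin, that water-soluble carrier dissolves early, so both formulations make essentially the same journey. Could the peptide be eaten or trapped before we measure it? We have added roughly 12 g per litre, far more than the starter is likely to consume. Some peptides will be trimmed, but the tyrosine, tryptophan and cysteine residues that reduce the ABTS radical generally still do so in smaller fragments. Refrigeration slows further change, and most small peptides stay in the whey on centrifugation. Any left in the curd are properly excluded, since our question concerns whey.

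Next we ask what travels with the peptide. Whey proteins, lactose and acid are also in the plain yogurt, fermented to the same pH, so they largely subtract out. Maltodextrin does not, and it has reducing ends. However, 2.1 g at dextrose equivalent 5 corresponds to only about 0.1 g of glucose, beside several grams of lactose, and such sugars barely react with the radical in six minutes at pH 7.4 and 30 °C. The carrier is very unlikely to rival 1.4 g of hydrolysate.

Finally, our peptide meets the radical. If the whey had already consumed most of it, the added activity would be compressed. The fivefold dilution, followed by dilution into reagent, works against that, and exhaustion would be obvious as a nearly colourless reading that needs further dilution.

So, with readings in the working range, we expect a positive difference that reasonably approximates the real added ABTS activity for both formulations, on both days. The free and spray-dried values should be broadly similar, with no substantial inflation or masking by maltodextrin.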